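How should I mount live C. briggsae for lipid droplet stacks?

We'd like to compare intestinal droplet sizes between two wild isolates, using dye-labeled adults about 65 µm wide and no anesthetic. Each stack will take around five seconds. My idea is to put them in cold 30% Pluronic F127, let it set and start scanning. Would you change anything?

Stacks taken that way could report movement as a difference in droplet size. Adult C. elegans keep crawling in this gel, about 100 µm per five seconds, or 25 µm with 40 µm spacers. Flattening with 30 µm spacers leaves only 1–2 µm at mid-body and tail, although the nose still swings.

Those figures are for C. elegans, so treat that gap as something to try in C. briggsae. Keep 30 µm polystyrene beads in 30% w/v F127 at 4°C. Put worms in 10 µL of buffer on a slide, and add suspension around the drop and on a coverslip. Press evenly down to one bead layer within two minutes, then let it set at room temperature. Aim for ten minutes or less before lifting the coverslip and dissolving the gel in buffer.

Even C. elegans results vary between labs, so film your adults briefly with and without compression. Go with the mount in which droplets move less during one stack than the finest detail you need.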